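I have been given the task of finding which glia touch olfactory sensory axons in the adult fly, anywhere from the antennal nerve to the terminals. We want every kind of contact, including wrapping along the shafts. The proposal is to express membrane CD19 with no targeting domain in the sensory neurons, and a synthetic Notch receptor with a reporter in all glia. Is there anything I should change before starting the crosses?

I should keep the ligand untargeted so that it covers the whole axon. Trouble arises when labeling is read as synaptic connectivity: untargeted ligand marks projection neurons outside donor glomeruli, and overexpressed neurexin fusions can too. Labs differ on that, so synaptic tracing calls for a local check against non-partners. But my question is about any touch, and a glial cell wrapping a shaft is a correct hit. Steering ligand to synapses could lose it. I will run the crosses as proposed, with the usual driverless control, and report the labeled glia as contacts.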